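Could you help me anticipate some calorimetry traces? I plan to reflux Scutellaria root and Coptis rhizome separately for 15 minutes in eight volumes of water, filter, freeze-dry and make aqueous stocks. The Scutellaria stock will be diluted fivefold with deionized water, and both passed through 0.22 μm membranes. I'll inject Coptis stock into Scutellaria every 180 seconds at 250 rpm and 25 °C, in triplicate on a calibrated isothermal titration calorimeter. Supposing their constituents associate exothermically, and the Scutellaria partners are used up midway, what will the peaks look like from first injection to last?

Each peak's area is the heat from one injection. Early on, Scutellaria partners are plentiful, so much of the incoming Coptis material associates and releases heat. As those partners run out, less reacts each time.

Diluting the Coptis stock also contributes heat, but that contribution is similar for each injection or drifts gently. It offsets the whole series and would not create a drop midway. Injecting Coptis into water gives you the offset to subtract if you want numerical heats.

Expect the first full injections to give the largest exothermic peaks, pointing down or up according to your instrument's convention, with each returning towards baseline before the next. The very first may be undersized because of diffusion from the syringe tip. The peaks will then shrink around the middle of the run, abruptly if association is tight and gradually if it is weaker or involves a mixture of affinities. The last injections will give small, nearly equal peaks from dilution and mixing.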